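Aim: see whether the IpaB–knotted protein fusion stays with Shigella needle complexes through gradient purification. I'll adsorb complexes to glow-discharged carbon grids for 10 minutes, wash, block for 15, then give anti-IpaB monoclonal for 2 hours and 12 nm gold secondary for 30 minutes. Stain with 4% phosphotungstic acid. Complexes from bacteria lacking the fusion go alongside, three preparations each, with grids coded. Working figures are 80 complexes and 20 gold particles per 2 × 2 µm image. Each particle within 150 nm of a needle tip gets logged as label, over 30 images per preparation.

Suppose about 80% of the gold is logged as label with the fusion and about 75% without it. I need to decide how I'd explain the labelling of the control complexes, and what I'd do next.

I first want to know how much of the grid counts as being near a tip. A 150 nm radius encloses 0.071 µm², so 80 tips supply about 5.7 µm² of scoring area in a 4 µm² image. Allowing for random overlap, coverage is 1 − exp(−1.41), or roughly 76%. Randomly scattered gold would therefore give almost exactly the control figure, and nearly the fusion figure.

Could native IpaB be labelling the controls? If the strain makes it and it survives purification, this antibody would detect it, but 75% offers no evidence of that, because it doesn't exceed chance.

I'd explain the control labelling as chance proximity, and treat 80% versus 75% as establishing neither retention nor loss of the fusion. I'd first remeasure the existing images using a radius of about 30 nm, nearer the reach of the antibodies and gold, where chance coverage is roughly 5%, and compare the distances with randomised gold positions. Then I'd dilute to five to ten complexes per image and score the fraction of tips labelled, including no-primary and IpaB-free controls. Blotting gradient fractions for the fusion-sized band alongside a needle complex marker would independently test co-purification and distinguish the fusion from native IpaB.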